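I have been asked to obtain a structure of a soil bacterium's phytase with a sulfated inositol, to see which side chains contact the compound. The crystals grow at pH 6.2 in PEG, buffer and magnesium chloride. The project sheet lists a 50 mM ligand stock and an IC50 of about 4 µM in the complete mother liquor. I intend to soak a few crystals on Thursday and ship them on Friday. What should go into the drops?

A sulfated analogue and a phytase at this pH make me think of E. coli AppA. Its inhibition by inositol hexakissulfate drops around a hundredfold between glycine at pH 3.0 and acetate at pH 5.5, which probably explains why its crystals give the complex in an acidic soak and fail to in a routine one. That concern applies when the solution surrounding the crystal supports binding poorly.

My IC50, however, refers to the complete mother liquor, so it already includes the pH, the PEG and the magnesium salt. None of them is preventing binding. Assuming competitive inhibition, Ki = IC50/(1 + [S]/Km), which puts Ki at or below about 4 µM. A 2 mM soak would be at least five hundred times that. Acidifying the crystals or removing their salt would risk the lattice for no useful gain.

Here is what I will do.

1. I will make 50 µL of soak containing 2 µL of the 50 mM stock, with all the mother liquor components at their usual final concentrations, and confirm that it is clear and still at pH 6.2.

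2. I will transfer several crystals into drops of it at their growth temperature, seal them against evaporation, and harvest at a couple of convenient times, say 15 minutes and an hour.

3. I will pass each through our normal cryoprotectant, also at pH 6.2 and containing 2 mM analogue to avoid washing it out, and then plunge it into liquid nitrogen.

4. I will screen diffraction and collect from the best crystals.

5. Before listing contacts, I will check that omit density covers the whole molecule and supports one orientation. An isolated tetrahedral blob would point to free sulfate or phosphate.

Thursday's experiment will be an ordinary 2 mM soak in mother liquor.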